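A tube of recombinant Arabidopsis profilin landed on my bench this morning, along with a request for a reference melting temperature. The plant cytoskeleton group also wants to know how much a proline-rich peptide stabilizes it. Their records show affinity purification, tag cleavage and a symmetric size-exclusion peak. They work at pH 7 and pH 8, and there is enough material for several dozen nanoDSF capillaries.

The right plan is to treat the protein, buffer and peptide with Chelex and measure them against untreated material. Loading the stock directly is tempting because profilin is not a metalloprotein. However, exposed carboxylates, histidines and terminal amines can hold metal picked up from columns, salts or glassware. An ion such as zinc that prefers the folded protein would inflate the reference Tm while leaving the elution peak looking perfect.

First I will set aside half of the stock, because without it I cannot see what treatment changes. Next I will rinse the alkaline resin and exchange it into assay buffer until the pH stops drifting. Protein, buffer and peptide will each get their own tube, with around 50 mg of resin per mL and an hour of slow rotation. Skipping the peptide could put metal straight back and make its effect look like peptide binding. Once the resin is out, I will keep the solutions in metal-free plastic and measure pH and protein concentration again.

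There are four conditions: untreated alone, untreated with peptide, treated alone and treated with peptide. Three replicates at each pH make 24 capillaries, all at one protein concentration and ramp rate.

Subtracting treated Tm from untreated Tm tells me what the resin did. Subtracting the treated protein's Tm from that of the treated mixture gives the peptide shift.

A resin effect well outside the replicate spread would suggest metal, though handling damage could also lower Tm. I would therefore look for a similar value in about 1 mM EDTA, no further fall after another round of resin, and a rise on adding about one equivalent of the likely metal. ICP-MS could tell me which one to try.

I have no evidence yet that this preparation is affected. If neither chelator changes Tm, exchangeable metal is unlikely to matter. The group will get the treated values with the procedure attached.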